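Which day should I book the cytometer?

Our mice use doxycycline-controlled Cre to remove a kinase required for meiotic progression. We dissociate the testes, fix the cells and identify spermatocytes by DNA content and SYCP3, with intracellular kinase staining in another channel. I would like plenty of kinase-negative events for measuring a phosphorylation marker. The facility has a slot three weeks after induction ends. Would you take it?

Book earlier slots first. Spermatocytes can lose a protein within days without dividing. If they then die and arrested precursors cannot replace them, your gate at three weeks will mostly contain undeleted cells, whichever drug induced Cre.

Run samples at two-day intervals from the end of induction to day 8, alongside doxycycline-treated controls. Record the kinase-negative fraction, and use counting beads to estimate spermatocytes per testis, since percentages can conceal losses. Choose the soonest day combining mostly negative cells with near-control numbers. Go later only if numbers hold while depletion improves.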